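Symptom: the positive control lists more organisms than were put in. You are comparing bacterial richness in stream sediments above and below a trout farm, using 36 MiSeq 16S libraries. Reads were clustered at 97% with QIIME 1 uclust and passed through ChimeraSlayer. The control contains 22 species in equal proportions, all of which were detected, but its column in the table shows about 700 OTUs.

Likely cause: Uclust can leave hundreds of spurious OTUs, including chimeras that passed screening. Contamination may add more.

What to avoid: Do not keep increasing the abundance cutoff until 22 remain. Sediment holds many scarce species that would disappear long before any control member did.

Remedy: Strip PhiX and other non-16S reads ahead of clustering. Delete OTUs with one or two reads, then those whose summed count falls below 0.00005 times the table total. Without looking at site labels, compare what each sediment retains at several settings around this value. Reduce it if plausible OTUs abundant in a few sediments are lost.

If the control is still several-fold too rich: Compare sections of each extra sequence with the 22 references. Sections matching different parents indicate a chimera, and matches to sediment libraries suggest cross-contamination. Reprocess every library with UPARSE, mothur or a denoiser. This usually helps most, often leaving a dozen or so extras or fewer.

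Before reporting: Rarefy to equal depth and check that any upstream–downstream difference survives the alternative settings. The 0.005% value is only a convention, so treat richness as relative.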